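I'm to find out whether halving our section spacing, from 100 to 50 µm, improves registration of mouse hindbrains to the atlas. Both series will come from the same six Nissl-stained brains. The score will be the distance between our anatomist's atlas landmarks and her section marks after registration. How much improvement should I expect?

Variation between animals is the obvious worry, but each brain supplies both series. What bothers me is that the score passes through a person as well as a program. A reading with two sources overstates either, and hides changes in the smaller. Calipers on a mouse's cheek do this: they grip muscle along with a small tumour, so real growth looks modest. Her marking error is my muscle. I expect inflated distances that may barely move, tempting me to call closer spacing worthless.

Expert error can be several times the algorithm's, and repeats would miss her consistent choices of the wrong spot. I'll cut simulated stacks from the atlas at both spacings, warp them and keep the transforms. She'll mark them blind, choosing sections herself, and the program will run unchanged. For each spacing I'll report her error, its error and the combined figure.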